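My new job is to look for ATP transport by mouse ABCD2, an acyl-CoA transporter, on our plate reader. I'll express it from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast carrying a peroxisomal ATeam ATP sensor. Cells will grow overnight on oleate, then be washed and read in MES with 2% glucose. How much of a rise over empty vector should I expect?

The protein will have more than one thing to bind, while my instrument sees only one of them. Any capacity spent on the unseen ligand will look like inactivity. I remember that Cas12a, used to detect specific DNA, responds sluggishly when irrelevant DNA is abundant, probably from dwelling on decoys.

My decoy would be oleoyl-CoA, made from the growth medium. It apparently competes with ATP at human ABCD2, whose effect on octanoate oxidation is hidden after oleate culture. For the mouse protein and a sensor readout I can only suspect the same, but a flat result wouldn't rule out transport.

I'll make 2% ethanol the main condition, free of fatty acids and Tween 80, and keep oleate for comparison, each with its own empty vector. If I'm right, the rise should be larger on ethanol. I'll check that cytosolic ATP is comparable, and assay octanoate oxidation too, since ethanol-grown cells keep enough capacity for it.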